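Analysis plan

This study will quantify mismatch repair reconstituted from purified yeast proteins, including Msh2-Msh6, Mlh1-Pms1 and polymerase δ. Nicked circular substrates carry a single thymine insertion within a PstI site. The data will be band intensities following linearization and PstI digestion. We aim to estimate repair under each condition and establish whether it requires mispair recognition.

The primary outcome will be percent cleaved, 100 × fragments / (fragments + full-length linear DNA), minus the value from a matched reaction lacking only polymerase. Both values will be reported. This control retains all nicking components, including Msh2-Msh6, because PstI can nick the unrepaired insertion-free strand, and a nearby Mlh1-Pms1 nick opposite then generates fragments without synthesis.

Values obtained without Msh2-Msh6 will not be subtracted, since omission hides this artifact and can inflate background through increased strand displacement. Mispair dependence will instead be judged by loss of repair with mispair-binding-defective Msh2-Msh6(F337A).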